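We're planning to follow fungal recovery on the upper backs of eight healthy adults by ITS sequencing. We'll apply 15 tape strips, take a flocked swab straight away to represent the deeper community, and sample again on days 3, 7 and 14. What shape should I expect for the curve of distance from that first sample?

The whole curve hangs on a sample taken just after you have peeled away the habitat. If too few organisms remain, amplification mainly reports contaminants, and nothing that regrows will approach that profile.

So you may see a persistently high curve even if the fungi recover well. I'm extrapolating from bacteria on the upper buttock, whose DNA can be undetectable after about 15 strips. There, 15 makes the wound and about 10 gives the deep baseline. Even that varies among labs, so test it for your fungi.

Run fungal qPCR after 0, 5, 10 and 15 strips, alongside air-exposed swabs. Your reference should be the last depth dependably above those blanks. Sample it and the intact surface on separate patches on one side of the back. Put three 15-strip wounds on the other side, one for each visit.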